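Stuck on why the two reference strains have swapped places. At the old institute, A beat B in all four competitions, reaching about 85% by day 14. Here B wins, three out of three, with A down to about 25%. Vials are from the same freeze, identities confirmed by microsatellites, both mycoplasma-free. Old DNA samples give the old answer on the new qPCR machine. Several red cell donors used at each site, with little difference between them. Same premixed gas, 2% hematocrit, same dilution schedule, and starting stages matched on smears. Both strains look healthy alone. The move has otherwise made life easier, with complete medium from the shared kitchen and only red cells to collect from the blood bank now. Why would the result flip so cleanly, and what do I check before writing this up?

My best bet is the kitchen's medium, especially a switch from human serum to AlbuMAX, since you now collect only red cells from the blood bank. Strains differ in how well they grow in each, so rankings can reverse while both look healthy alone.

1. Compare both recipes for serum or AlbuMAX (including concentration and lot), then hypoxanthine, glucose and RPMI formulation.
2. Grow each strain separately in kitchen medium and your old recipe for two cycles, to limit transient effects of switching. Then compete them 1:1 in each, in triplicate with the same blood, for 14 days. If A wins again in the old recipe, swap the differing ingredients singly.
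3. If B wins in both, check shaking versus static culture, actual incubator temperature, and red cell age and leukodepletion.

Ask your old lab for leftover serum or AlbuMAX, in case the lot matters. If medium explains it, report both rankings as medium-dependent fitness.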